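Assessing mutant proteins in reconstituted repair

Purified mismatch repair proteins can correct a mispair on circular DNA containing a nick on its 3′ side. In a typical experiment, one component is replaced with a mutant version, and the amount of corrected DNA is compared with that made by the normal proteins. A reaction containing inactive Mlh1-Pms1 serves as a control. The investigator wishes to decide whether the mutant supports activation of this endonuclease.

A mutant's apparent proficiency can depend on salt. Repair may be normal and strictly endonuclease-dependent at 100 mM KCl although activation is severely impaired at 140 mM. One buffer therefore cannot settle the question. Compare mutant with wild type at both concentrations, counting all sources of salt and using identical totals for repair and nicking assays. A background-corrected ratio of mutant to wild type that decreases with salt signals a defect. Because evidence for these values is slight, verify that wild type stays fully active, and check apparent proficiency in vivo.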